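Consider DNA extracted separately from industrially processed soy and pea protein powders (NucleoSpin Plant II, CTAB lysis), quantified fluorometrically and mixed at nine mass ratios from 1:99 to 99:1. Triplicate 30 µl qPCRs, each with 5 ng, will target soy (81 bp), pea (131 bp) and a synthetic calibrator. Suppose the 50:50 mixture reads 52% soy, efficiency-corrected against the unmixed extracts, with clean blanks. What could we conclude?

The amplicons differ in length, and industrial processing fragments DNA, so a smaller fraction of the 131 bp pea targets may survive intact than of the 81 bp soy targets. That could seem to favour soy. However, each signal is compared with the same unmixed extract that went into the mixture. Whatever fraction of the pea DNA is unamplifiable, it is the same in both and cancels, as do differences in target copy number. Extraction yield doesn't enter either, because the DNA was measured and mixed after extraction.

A reading of 52:48 is a ratio of about 1.08, equivalent to roughly 0.1 cycle, which is within ordinary pipetting and qPCR scatter. The clean blanks argue against reagent contamination contributing to it.

We can conclude that the assay recovers the DNA proportions of this mixture well, to about two percentage points, with no evidence of a real bias towards soy. The other eight mixtures will show how far that accuracy extends towards 1:99 and 99:1.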